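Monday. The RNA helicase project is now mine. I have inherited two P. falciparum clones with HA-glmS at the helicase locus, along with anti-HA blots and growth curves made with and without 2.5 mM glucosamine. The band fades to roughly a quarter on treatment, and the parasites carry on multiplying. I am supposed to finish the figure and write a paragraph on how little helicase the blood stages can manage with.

A quarter of what, though? Every lane comes from an edited parasite, and the insertion could have changed helicase expression by itself. If these clones start at four times the parental amount, treatment merely returns them to normal. Adding a parental lane to the HA blot won't help, since it would be blank. There is too little evidence to predict the size or direction of a shift at my locus, so I have to measure it.

First I'll thaw the parent and grow it beside both clones, all with and without glucosamine, in at least three biological replicates. I'll time harvests by stage, in case the clones cycle at a different speed.

Most importantly, I need an assay that ignores the tag. I'll look for a helicase antiserum or arrange targeted mass spectrometry. My fallback is RT-qPCR in the untouched coding region, corrected for primer efficiency and labelled as only a proxy for protein.

After normalising to a loading control or reference gene, I'll divide untreated clone by untreated parent to get B, and treated clone by untreated clone to get r. Their product, W, is the share of wild type left, and 100 × (1 − W) is the percent depletion. All three ratios get error bars.

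I'll also verify that the parent's expression and growth are unaffected by glucosamine, and that r from the native protein assay agrees with anti-HA. Growth curves will cover all four arms for at least three cycles.

If B is about one, the inherited comparison holds. If B is high and the clones lag behind the parent until treated, I'll suspect overexpression. If W is about one, I'll need a stronger knockdown or conditional deletion. Even a low W with healthy growth won't let me call the helicase dispensable.

For now, my paragraph can say only that HA signal falls relative to the untreated tagged clones.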